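A rule modelled on ordinary positives throws away the odd ones. I've been reading about antibiotic screens that score only the bare agar next to a producer microbe. Some producers inhibit bacteria only farther off, for no known reason, and get discarded.

Bacterial RNA sequencing has its own version. Short fragments survive size selection, possibly by pairing with longer ones, then fail a requirement that the entire read match the genome. Their source sites look quieter than they are.

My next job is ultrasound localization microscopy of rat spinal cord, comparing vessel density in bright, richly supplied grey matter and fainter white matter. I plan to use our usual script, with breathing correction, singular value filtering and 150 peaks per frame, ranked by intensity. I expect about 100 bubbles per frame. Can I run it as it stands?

My equivalent of the gap score and the full-length match is making the top 150. White-matter bubbles would fail first, probably beaten by clutter and noise as well as brighter bubbles, and I'd exaggerate the contrast between tissues.

I can only suspect this in cord, but in the eye a seemingly roomy cap can blank a whole layer. I'll therefore process one dataset with and without it, looking for extra coherent vessels above avascular background before crediting anatomy. The uncapped version will include false positions. For actual densities, I'll remove residual clutter, subtract the intensity standard deviation of a representative avascular region, and then localize with the count left free.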